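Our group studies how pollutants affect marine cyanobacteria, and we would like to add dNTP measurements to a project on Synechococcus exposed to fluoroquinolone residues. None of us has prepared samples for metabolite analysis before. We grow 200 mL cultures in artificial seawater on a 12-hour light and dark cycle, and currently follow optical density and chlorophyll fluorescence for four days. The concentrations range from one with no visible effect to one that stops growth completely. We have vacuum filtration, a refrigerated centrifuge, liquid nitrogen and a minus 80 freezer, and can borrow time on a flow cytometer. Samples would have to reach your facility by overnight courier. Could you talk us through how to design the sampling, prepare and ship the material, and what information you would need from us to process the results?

I'd use rapid filtration and freezing, followed by LC-MS/MS for all four dNTPs and NTPs. Start with a pilot on untreated cultures, harvesting 10, 25 and 50 mL to establish the biomass needed and check salt interference.

Then grow four independent cultures each of vehicle control and low, partly inhibitory and fully inhibitory doses. Sample before dosing and at about 4, 24 and 96 hours. Replication follows the light cycle, so keep daily harvests at the same hour, always with matched controls. Use separate flasks per time point if sampling would remove over a quarter of the culture.

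Filter gently under growth lighting onto 0.45 micron nylon, checking that it retains your strain. Drain well, transfer to a chilled cryovial and freeze in liquid nitrogen, ideally within a minute. Avoid freshwater rinses, which cause leakage, and centrifugation, which is too slow. Include medium-only filter blanks.

Fix a parallel aliquot for flow counts and scatter. Fluoroquinolones can elongate cells and alter pigmentation, making optical density and chlorophyll unreliable for normalization. Also count intact cells in an unfixed aliquot with SYTOX Green, since leaky dead cells can mimic dNTP depletion.

Slowed replication may let some unused dNTPs accumulate, but this varies between systems, so check each in your strain. Compare amounts per intact cell, normalizing to summed NTPs only if they track that count, since rising NTPs also mimic depletion.

Store at minus 80 and ship early in the week with three days' dry ice. Agree the delivery date and extraction beforehand, so labelled standards go in with the cold solvent.

Send a sheet listing tube ID, strain, medium, drug, dose, replicate, time since dosing and lights-on, filtered volume, total and intact cell counts and any harvest delays. Mention whether cultures are axenic, since other bacteria contribute dNTPs.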